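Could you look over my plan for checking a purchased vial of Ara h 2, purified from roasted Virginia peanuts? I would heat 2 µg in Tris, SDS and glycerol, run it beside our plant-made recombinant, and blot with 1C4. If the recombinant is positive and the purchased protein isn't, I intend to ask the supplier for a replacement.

Change the buffer first, because a genuine vial would fail your test. Without reductant, 1C4 blots pick up the recombinant but miss Ara h 2 purified from roasted peanuts, so your positive control would give you no grounds for complaint.

Add one part 4× SDS sample buffer containing 300 mM dithiothreitol (DTT) to three parts sample. Heat for 10 minutes at 95 °C, then run and probe as planned, expecting bands at about 16–18 kDa. However good the control looks without DTT, let the reduced sample decide whether you contact the supplier.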